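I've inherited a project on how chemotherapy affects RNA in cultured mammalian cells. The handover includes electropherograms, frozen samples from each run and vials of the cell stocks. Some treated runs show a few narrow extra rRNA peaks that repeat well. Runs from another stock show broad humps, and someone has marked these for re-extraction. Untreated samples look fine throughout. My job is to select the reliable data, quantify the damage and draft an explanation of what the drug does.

The usual choice would be to discard the smears as bad preparations and explain the narrow peaks as specific cleavage. That could throw away the real response. Clean cells under chemotherapy typically give diffuse fragments between 28S and 18S and below 18S, whereas Mycoplasma can make the pattern discrete. Repeats from one stock share its infection, and good untreated traces cannot reassure me that it is clean.

So my first task is Mycoplasma PCR on the material saved from these runs. Meanwhile, I'll label the peaks as possibly due to contamination and leave the mechanism unwritten. Any positive result means repeating with clean cells, or cells cured and retested. If peaks give way to humps, infection is implicated. I'll pursue specific cleavage only if clean cells retain them. They might, since apoptosis and antiviral responses can generate bands, and it is unsettled how widely the infection effect applies.

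Next I'll extract a dose and time series together with untreated controls. Intact controls and humps that grow with exposure would argue against poor handling. I want doses leaving over roughly 5 ng/µL RNA, and I'll list anything too degraded to score so that I don't understate the damage.

For each trace, I'll divide all abnormal area, humps included, by the summed 28S and 18S areas. I'll use identical boundaries throughout and normalize this disruption index to matched controls. It needn't match published numbers from the proprietary algorithm.

I also need northerns probed for each end of 28S, because bacterial rRNAs at about 1.5 and 2.9 kb could pass for fragments. Even host fragments could reflect infection.

Finally, I'll check whether counts fall below their starting values, regrowth fails after washout and sub-G1 DNA rises. A low index alone won't show survival. If clean cultures support it, my draft will link disruption to death without assigning an enzyme or pathway.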